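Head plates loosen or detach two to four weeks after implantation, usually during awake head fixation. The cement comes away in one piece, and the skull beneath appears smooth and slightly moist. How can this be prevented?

The bond is failing at the bone, most likely because periosteum or moisture was left at surgery, allowing soft tissue to grow back under the cap. The fix is a clean, dry, roughened skull and an adhesive cement such as C&B Metabond or Super-Bond, since ordinary dental acrylic barely bonds to bone.

- Expose as much dorsal skull as practical and scrape off all the periosteum, right to the margins. If you use peroxide, keep it brief and rinse well, because residue inhibits curing.
- Stop all bleeding, then crosshatch the bone with a blade or lightly scuff it with a burr, avoiding the sutures.
- Seal the skin edges with tissue adhesive to keep fluid out, leaving the bonding surface bare.
- Apply the kit's dentine etchant for 10 to 30 seconds, rinse and air dry. Watch for a minute, and treat any spot that turns shiny again as still leaking.
- Mix the cement in a chilled dish with fresh catalyst, and apply it while runny over all exposed bone. Seat the plate close to the skull, bury its edges, and leave it undisturbed for about ten minutes.
- Allow a week of recovery, then habituate over several days. Check that the clamps meet the plate squarely, since any flexing on tightening prises at the bond.

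If you already do all this, examine the next failure closely. A membrane that peels off firm bone means tissue is still getting in, so concentrate on the margins. Pus, odour or soft, pitted bone suggests infection or drilling damage, which needs your vet's input. If clean, dry preparations still fail, add one or two small anchor screws away from the recording site, and use skeletally mature animals where possible.

Before each session, check for rocking or dampness at the cement edge. Don't head-fix an animal with either until it has been assessed, and don't patch over a loose cap, which traps tissue and bacteria underneath.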